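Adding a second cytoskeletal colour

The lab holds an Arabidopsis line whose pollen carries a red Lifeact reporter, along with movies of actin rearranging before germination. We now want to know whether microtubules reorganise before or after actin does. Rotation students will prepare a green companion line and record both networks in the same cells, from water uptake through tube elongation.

1. **Make LAT52::mEGFP-MBD and transform wild type.** This N-terminally tagged MAP4 microtubule-binding domain works across both stages. Tubulin fusions leave grains largely featureless, even with pollen isoforms, native promoters and matching mutants, and EB1 reporters also fail. Verify the domain's provenance, as accounts disagree.

2. **Breed a moderately fluorescent line to homozygosity.** High expression risks bundling. Insist on filaments in grains, because tubes can look good when grains do not.

3. **Immunostain wild-type grains and tubes for β-tubulin.** Experience elsewhere is mixed, so keep only lines that resemble this reference without extra bundles.

4. **Confirm normal germination, growth rate and fertility.** These reveal harm but cannot validate arrays, since tubes barely need microtubules to elongate.

5. **Test 1.5 μM oryzalin.** True microtubule signal should disperse in about 15 minutes.

6. **Cross to the Lifeact line and film.** Start with dry grains in a humid dish before adding germination medium containing 0.5% agarose, because assembly begins within minutes. Treat small timing differences cautiously, as MBD may affect dynamics.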